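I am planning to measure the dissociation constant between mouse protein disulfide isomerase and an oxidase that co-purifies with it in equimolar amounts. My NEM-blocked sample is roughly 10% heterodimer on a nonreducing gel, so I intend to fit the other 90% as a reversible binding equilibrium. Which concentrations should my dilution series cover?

Postpone the series, because that 90% may have been covalent before you added SDS. The isomerase's resolving cysteine can apparently hide from NEM and then cleave the link during unfolding, however long you block. Mutate it to alanine, one active site at a time, and run the complexes beside wild type, requiring matching migration. At equal loading, calculate linkage as 1 − (nonreduced monomer ÷ reduced monomer). Given your equimolar recovery, a large increase would undermine a simple equilibrium fit. Treat 10% as a minimum, remembering that the mutant can exaggerate native linkage.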